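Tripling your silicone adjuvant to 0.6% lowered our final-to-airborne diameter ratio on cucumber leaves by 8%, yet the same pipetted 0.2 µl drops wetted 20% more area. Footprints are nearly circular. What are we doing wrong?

I'd suspect air bubbles inflating the airborne diameter. Pipetted drops can trap more air as surfactant rises, lowering the ratio even when they wet more leaf. A 20% larger area means a 9.5% wider footprint, so your ratio implies airborne drops 19% wider, or about 40% air if bubbles explain it all. Look for them in the pre-impact frames and check both sets against the 0.73 mm expected for 0.2 µl.

If you see no bubbles:

- Delivered volume may differ, because silicone changes tip wetting and detachment. If weighing a batch confirms this, use fresh low-retention tips and compare volume-matched drops, or switch to a drop generator.
- Blur or calibration may inflate the diameter. Remeasure sharp, round drops against a scale in the fall plane.
- If airborne sizes match, check timing, since silicone drops keep spreading. Take area and final diameter from the same frame at a fixed delay.

Rank by wetted area at equal liquid volume, dividing footprint diameter by 0.73 mm if you need a ratio. Check the ranking with bubble-free drops too, since bubbly ones can burst and cover more. Silicone spreading can peak at intermediate concentrations, so compare 0.2, 0.4 and 0.6% next.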